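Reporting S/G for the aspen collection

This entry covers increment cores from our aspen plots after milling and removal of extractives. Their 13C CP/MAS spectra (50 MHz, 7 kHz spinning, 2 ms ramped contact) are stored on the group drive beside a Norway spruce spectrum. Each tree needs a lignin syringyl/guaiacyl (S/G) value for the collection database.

1. Use peak fitting rather than spruce subtraction. Subtraction keeps the approximate order of trees but compresses their differences and roughly halves S/G, probably because spruce's 153 ppm shoulder removes genuine S intensity.
2. Assign 90% Gaussian pseudo-Voigt peaks to S (153 ppm) and G (148.5 and 146.5 ppm). Include overlapping neighbors so their intensity is not miscounted.
3. Optimize on one representative core, holding centers within about 0.1 ppm and changing widths and shapes only slightly, because overlapping peaks readily trade area.
4. Fix all centers, widths and shapes, then fit only amplitudes for every core. This is essential for dividing every spectrum in the same way.
5. Divide the S area by the total G area. Both represent two carbons, so no correction applies.
6. Run the procedure about seven times, starting from 90% down to 10% Gaussian, to gauge fitting sensitivity. Enter the mean and standard deviation.
7. Examine residuals for the highest and lowest trees, and compare several with HSQC, since experience in other labs is mixed.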